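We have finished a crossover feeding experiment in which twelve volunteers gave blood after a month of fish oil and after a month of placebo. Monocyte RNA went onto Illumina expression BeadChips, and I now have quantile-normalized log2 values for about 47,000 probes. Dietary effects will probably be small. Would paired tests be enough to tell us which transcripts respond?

Keep the pairing, but inspect the values first. Pairing removes differences between people, whereas intensity-dependent skew belongs to individual arrays and can outlast routine normalization. It can both bury small responses and imitate them.

1. Plot the mean oil-minus-placebo difference against mean expression. Also plot M = x − r against A = (x + r)/2 for every array, where x is its value and r is the probe's average over the central half of its 24 values. If all trends are flat at zero, go straight to testing.
2. Otherwise, set controls aside and rank the remaining N probes within each array. Delete the (N − 5000)/4 with the highest rank variance across all samples. Re-rank and repeat until four deletions leave 5,000.
3. Fit each array's M on A by lowess with span 0.25, using just these probes so that real responses don't steer the curve.
4. Interpolate to all probes, subtract, and run your paired tests.

This requires plenty of unchanged transcripts at every intensity and won't fix gene-specific batch effects. Its support comes from Affymetrix data and simulations, so verify on your BeadChips that the curves follow the invariant points, the plots straighten and residual variance drops.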